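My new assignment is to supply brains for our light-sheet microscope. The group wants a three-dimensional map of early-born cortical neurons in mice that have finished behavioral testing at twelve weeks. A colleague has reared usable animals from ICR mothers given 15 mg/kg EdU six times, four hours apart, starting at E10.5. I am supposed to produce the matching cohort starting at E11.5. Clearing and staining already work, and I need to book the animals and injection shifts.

Copying her timetable would be easy, but I need twelve-week-old mice, and tolerance seems to shift within a single day of gestation. Her schedule typically costs about two pups in five. Moved to E11.5, it could leave me almost none, with litters stillborn or abandoned. Better imaging can't make up for that.

So I'm booking four shifts per dam: noon on E11.5, six in the evening, midnight and six the next morning, each for 15 mg/kg intraperitoneally. I'll keep ICR mothers. I don't have a dependable survival rate for this version, so I'll watch a few litters through weaning before reserving the behavior room. If many pups die, I'll use fewer injections with longer gaps. Diluting the dose and keeping her timing would be a gamble, since the repeated handling might be responsible.

Coverage comes next. I expect newborn subplate labeling around five times as dense as after one injection, and I'll include that control. In the adult volumes, I'll report the fraction of NeuN-positive layer 6b cells containing EdU from front to back, without assuming I caught every cell.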